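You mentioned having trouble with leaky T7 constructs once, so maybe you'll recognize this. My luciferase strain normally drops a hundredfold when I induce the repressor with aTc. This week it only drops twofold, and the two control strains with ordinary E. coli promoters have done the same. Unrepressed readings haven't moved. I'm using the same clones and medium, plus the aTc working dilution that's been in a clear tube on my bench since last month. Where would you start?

I'd start with fresh aTc. It degrades in light, and a month in a clear tube would explain weak repression in all three strains with unchanged unrepressed readings. The ordinary promoters failing too argues against T7 leak.

1. Make a dilution from a protected frozen stock, or dissolve new powder at 1 mg/mL in ethanol.
2. Compare old, fresh and no aTc on one strain at your usual dose and timing (100 ng/mL is typical). If fresh restores the hundredfold drop, you're done.
3. If it doesn't, try another lot of aTc, then restreak from glycerol stocks and check the antibiotic selecting the repressor plasmid.

Store small aliquots in foil at −20 °C, dilute on the day, and keep induced cultures out of bright light.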